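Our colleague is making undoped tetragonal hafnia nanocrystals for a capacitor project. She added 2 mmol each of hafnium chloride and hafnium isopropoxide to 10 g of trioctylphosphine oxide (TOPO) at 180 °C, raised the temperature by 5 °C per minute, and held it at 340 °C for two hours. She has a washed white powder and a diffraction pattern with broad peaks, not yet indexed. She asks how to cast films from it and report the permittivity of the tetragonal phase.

The precursors were in the flask while it climbed from 200 to 340 °C. That history gives monoclinic rods, probably because nucleation begins where growth along one axis is favored. Her permittivity would belong to the wrong phase, so she should index the pattern and expect to remake the batch.

She should mix the same precursor amounts dry in a glovebox and seal them in a transfer vessel. The degassed TOPO must reach 340 °C alone under argon before she tips in all the powder, with vigorous stirring and an argon counterflow. Flammable, corrosive vapors call for a shield and hood venting. Adding at 390 °C also gives tetragonal dots, slightly smaller ones. She can start with a two-hour hold, then cool to about 80 °C and wash with acetone.

Before casting, she should confirm the phase by diffraction and look for an aspect ratio near 1.3 by low-dose electron microscopy. Survival of the phase through film processing is untested, so diffraction must be repeated after ligand removal or annealing.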